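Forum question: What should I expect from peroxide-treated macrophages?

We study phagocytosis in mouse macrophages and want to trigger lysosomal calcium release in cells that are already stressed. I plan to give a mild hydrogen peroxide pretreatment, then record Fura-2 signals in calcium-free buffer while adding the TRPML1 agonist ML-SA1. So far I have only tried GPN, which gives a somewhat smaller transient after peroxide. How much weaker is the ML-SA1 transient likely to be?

Best answer: It may well be stronger. Oxidants keep TRPML1 opening more often, which lets some stored calcium escape but also makes the channel more responsive. GPN roughly reports what remains, whereas the ML-SA1 peak reflects how quickly calcium comes out. Easier opening can outweigh the loss.

Give GPN and a submaximal ML-SA1 dose to separate sister coverslips. Subtract baselines and divide each peroxide peak by its vehicle counterpart. GPN below one with ML-SA1 above one suggests a tonically active channel. Check this in your macrophages, since nearly empty stores can erase the gain.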